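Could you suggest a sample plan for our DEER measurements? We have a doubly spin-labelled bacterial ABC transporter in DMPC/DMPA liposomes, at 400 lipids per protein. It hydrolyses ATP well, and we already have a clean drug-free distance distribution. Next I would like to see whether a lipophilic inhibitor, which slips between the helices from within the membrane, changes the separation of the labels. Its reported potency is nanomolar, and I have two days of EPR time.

Most people would add a tenfold excess to the existing liposomes and freeze them. That could give an unchanged distribution simply because little protein is inhibited. Such a compound can require roughly 30 times the dose in DMPC/DMPA that it needs in native-like lipids, possibly through poor penetration. The evidence is narrow, so check by ATPase assay first.

Reconstitute the labelled transporter in both your mixture and POPE/POPG (4:1), at 400 lipids per protein. Titrate each from equimolar inhibitor to at least a 300-fold excess, preincubate for one hour at room temperature, and divide each rate by the matching solvent control.

Take whichever mixture responds at a low dose to the spectrometer, using the ratio you verified. Avoid forcing the response with more drug. Its maximum membrane mole fraction is R/(R + L), with R inhibitors and L lipids per protein, so a 300-fold excess could reach 43% and disturb the bilayer.

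If you switch, confirm basal activity and collect a fresh drug-free distribution, since lipids alone may alter the distances.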